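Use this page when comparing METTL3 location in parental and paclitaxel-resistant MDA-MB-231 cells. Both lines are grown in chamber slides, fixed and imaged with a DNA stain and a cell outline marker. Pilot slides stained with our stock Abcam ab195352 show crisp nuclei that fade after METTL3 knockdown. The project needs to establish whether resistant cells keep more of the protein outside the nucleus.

1. Stain new slides with Proteintech 15073-1-AP. The stock antibody gives little cytoplasmic staining even when METTL3 is there, so the pilot cannot answer this question. Passing knockdown establishes only specificity.
2. Titrate against knockdown cells, judging nucleus and cytoplasm separately, because nonspecific glow can pass for a cytoplasmic pool.
3. Treat one chamber for 24 hours with 5 mM aspirin and 3 mM nicotinamide. This should shift METTL3 outward and show whether the stain can follow it.
4. Blot total lysate and both fractions from matching cultures, with purity markers, for an independent answer. Ab195352 detects both pools in this format.
5. Where practical, put tagged METTL3 into depleted cells. Matching tag and antibody patterns confirm detection under our fixation.
6. After the treated control passes, report each cell's background-subtracted nuclear and cytoplasmic means and their ratio. Distrust flat cytoplasmic staining if clean fractions show a gain.

Repeat these checks for each lot and cell line, since the antibody recommendation draws on just one laboratory's experience.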